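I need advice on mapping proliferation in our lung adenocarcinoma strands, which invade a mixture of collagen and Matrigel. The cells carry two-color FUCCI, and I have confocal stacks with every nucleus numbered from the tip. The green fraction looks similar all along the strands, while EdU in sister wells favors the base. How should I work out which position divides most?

Most people would compare green fractions, but green pools S and G2. If cells replicate rearward and slip forward in G2, those gradients can cancel, and leaders may divide most despite little EdU.

Instead, identify G2 as cytoplasmic cyclin B1 without phospho-histone H3, and plot G2/S by rank, using EdU for S. Look for a tipward increase. Vary pulses from 15 to 120 minutes, fixing immediately, because drift puts older, unlabeled G2 cells foremost. Reports are mixed, so let filmed divisions per cell-hour at each position decide for your line.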